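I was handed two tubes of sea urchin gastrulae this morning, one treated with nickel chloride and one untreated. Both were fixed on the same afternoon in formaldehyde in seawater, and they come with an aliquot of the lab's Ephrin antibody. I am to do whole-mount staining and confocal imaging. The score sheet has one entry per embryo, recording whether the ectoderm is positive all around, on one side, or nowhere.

My first thought is whether these tubes can answer the question. Ephrin in this fixative gives me pause, because the basal cytonemes that carry most of its signal will have been lost. That matters when someone wants to know where the ligand sits on a cell or how far it extends into the blastocoel. For that job I would ask for live embryos and fix them for 20 minutes in formaldehyde in PEM, the PIPES, EGTA and magnesium buffer.

But the sheet asks only which territory is positive. Expressing ectoderm still stains after routine fixation, so I can assign all three categories from the cell bodies. These tubes will do.

I will wash, block and stain them in parallel, setting aside some embryos without primary antibody to judge background. I will keep the microscope settings constant and image each embryo fully so that orientation cannot hide a domain. After confirming the expected one-sided pattern in the untreated group, I will score coded files and report the proportion in each category.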